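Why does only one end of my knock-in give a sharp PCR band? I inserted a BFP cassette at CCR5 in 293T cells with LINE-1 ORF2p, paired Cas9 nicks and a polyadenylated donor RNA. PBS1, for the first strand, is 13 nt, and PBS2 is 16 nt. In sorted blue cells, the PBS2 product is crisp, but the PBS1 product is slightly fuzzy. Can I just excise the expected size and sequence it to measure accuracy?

ORF2p binds poly(A) preferentially and can extend a mismatched primer, so a matching PBS1 does not guarantee where copying begins. The flap apparently also primes on the tail, adding sequence without switching off BFP. A tight gel slice would discard those products and flatter your accuracy.

Cut broadly and set a wide analysis window, allowing for tens of extra bases and 40–80 bp deletions. In independent experiments, calculate each junction's accuracy as indel-free reads divided by all quality-passing reads. Do not be surprised by about 50% at PBS1 alongside more than 95% at PBS2.

Check the top faulty alleles against your complete donor. Tail priming leaves the segment between PBS1 and the tail, often with an A/T stretch or a repeated PBS1. Deletions may have another cause, so keep them separate.

The most useful change is to take both sites to around 30 nt, which can bring PBS1 to roughly 80% clean with little change in insertion rate. At 50 nt, efficiency can suffer. Swap guides if other errors remain. Support for these figures is narrow, so resequence both ends afterward and check the whole cassette with long reads.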